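Why would a treatment that reshuffles chromosomes yield so many unshuffled survivors? When the enzyme Cre is set loose on a synthetic yeast chromosome, most colonies from a subsequent stress selection can have the original arrangement. Reshuffling is often damaging, so cells that dodge it probably contribute more than their share of offspring.

A census of descendants can therefore understate what happened to their ancestors.

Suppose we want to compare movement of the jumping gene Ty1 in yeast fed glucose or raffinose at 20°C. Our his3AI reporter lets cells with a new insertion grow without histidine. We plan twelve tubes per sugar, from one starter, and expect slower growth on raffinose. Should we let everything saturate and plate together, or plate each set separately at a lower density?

Saturation lengthens the contest between changed and unchanged cells, giving any disadvantage longer to tell. Cells marked by Ty1 resemble the reshuffled yeast in probably paying for the activity that changed them. Rates would read low, and not necessarily by the same factor on both sugars, so a dietary effect could be erased or invented.

The marked fraction is no permanent tally. It dwindles with doublings during regrowth, and apparent rates can fall around sixfold between mid-exponential and early stationary phase. Plate separately, then. Begin at 5,000 cells/mL, take both sets to one density that is still exponential, such as 10⁷ cells/mL, and put them straight onto selective and rich plates.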